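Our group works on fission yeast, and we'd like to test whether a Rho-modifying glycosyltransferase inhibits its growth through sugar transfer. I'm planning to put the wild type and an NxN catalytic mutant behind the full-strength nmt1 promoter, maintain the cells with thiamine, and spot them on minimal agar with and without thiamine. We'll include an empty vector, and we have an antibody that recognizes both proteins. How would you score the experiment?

Most people would score the induced, thiamine-free plate and use the repressed plate only to confirm loading. That can miss catalytic dependence. With GAL1 in budding yeast, some of these enzymes inhibit growth even under repression, where their NxN mutants grow, while induction stops both. Whether this carries over to fission yeast and nmt1 is not established, which is a reason to score both of your plates.

Match fresh suspensions to an A600 of 1.0 so that loading is settled before anything grows. Spot fivefold dilutions with all three constructs on each plate, and check that the vector grows on both media. Use your antibody to compare protein levels as soon as induction gives a detectable signal.

If only wild type is inhibited with thiamine, use that comparison. If both grow normally with thiamine, read the induced plate. Should neither plate separate them and induction stop both, withhold judgment and try a weaker nmt1 variant first. Wherever a comparably expressed mutant grows and wild type is inhibited, conclude that inhibition under that condition requires catalysis.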